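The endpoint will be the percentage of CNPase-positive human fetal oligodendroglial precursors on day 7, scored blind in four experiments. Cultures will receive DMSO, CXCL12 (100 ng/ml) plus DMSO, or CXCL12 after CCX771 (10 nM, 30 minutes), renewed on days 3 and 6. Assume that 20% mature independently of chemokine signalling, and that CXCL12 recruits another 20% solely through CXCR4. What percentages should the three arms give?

Let's draw the two CXCL12 receptors, CXCR4 and CXCR7, also called ACKR3. CCX771 targets CXCR7, whereas we have assigned all the extra maturation to CXCR4. The drug therefore leaves the relevant receptor available.

Could it change the response indirectly? CXCR7 scavenges CXCL12, so occupying it could leave more ligand for CXCR4. For that to raise maturation, scavenging would have to make CXCL12 limiting in the cultures without drug. We are supplying roughly 12 nM and renewing it on days 3 and 6, which should sustain a strong CXCR4 response, so we expect little gain.

CCX771 can also recruit arrestin to CXCR7, and the two receptors can influence each other. However, that would have to suppress CXCR4 signalling substantially to lower our count, and we have no good reason to expect that at 10 nM under the stated model.

We should therefore get about 20% CNPase-positive cells with DMSO, 40% with CXCL12 plus DMSO, and 40% with CXCL12 after CCX771. To bring the response back towards 20%, we would need a CXCR4 antagonist such as AMD3100.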